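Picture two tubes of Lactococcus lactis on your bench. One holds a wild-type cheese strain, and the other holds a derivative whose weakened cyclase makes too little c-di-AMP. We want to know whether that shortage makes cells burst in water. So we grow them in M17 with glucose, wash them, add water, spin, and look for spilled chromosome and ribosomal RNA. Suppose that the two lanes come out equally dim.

Before you write "no difference," ask what those cells were living in an hour earlier. We chose a broth that keeps the mutant comfortable, and then we asked it to show weakness. You may object that we washed the broth away. We did, but the cells keep the physiological state they developed in it. We think the relevant property is turgor, though that remains an inference.

So make two separate decisions about media. For plates and overnight cultures, stay with glucose-M17. For the cells you will actually shock, transfer one part in a hundred to plain glucose-yeast extract broth, with no sodium chloride added, and let both strains reach an optical density of about 0.5. Now repeat the water treatment, and you should see the mutant lane outshine its neighbor.

Where does salt come in? Grow some additional mutant tubes with 0.05 to 0.2 molar, and look for the bands to weaken. That is your rescue control. The support for all this is qualitative and slim, so compare broths with your own strain.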